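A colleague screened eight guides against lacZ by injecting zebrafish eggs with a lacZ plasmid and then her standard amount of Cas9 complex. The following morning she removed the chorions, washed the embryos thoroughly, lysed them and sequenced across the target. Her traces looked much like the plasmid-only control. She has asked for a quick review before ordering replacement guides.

The order should wait. Her washes left the cytoplasmic plasmid in place, and those probably unedited copies may have drowned out indels made in nuclei. She should repeat with twice the Cas9 complex, homogenize the embryos in chilled buffer, and collect the crude nuclear pellet. Two spins through a 1 M sucrose cushion, each lasting 8 minutes at 5,000 × g, should precede DNA extraction. The approach is only lightly validated, but she can verify it by cloning a readily edited fish target and comparing plasmid and chromosomal indels in the same nuclei.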